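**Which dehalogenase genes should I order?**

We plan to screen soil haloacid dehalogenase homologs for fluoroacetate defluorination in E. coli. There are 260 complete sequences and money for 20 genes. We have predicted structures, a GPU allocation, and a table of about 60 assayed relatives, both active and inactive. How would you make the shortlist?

**Best answer**

You will reject most candidates unmeasured, so something must stand in for activity. When a property depends on scattered parts of an object, inspecting the most conspicuous part can sort a few examples by chance and then fail on the rest.

Here the tempting part is the halide pocket. Its compactness in simulations doesn't reliably distinguish defluorinators, so a cutoff could cost you active enzymes. They don't form their own clade, either. Specificity depends partly on residues outside the active site, notably the C-terminus.

Use your table instead. Make a structure-aware alignment of assayed enzymes and candidates, keep the termini, drop invariant columns and one-hot encode the rest. Train a 1,000-tree random forest. This approach is only lightly validated, so compare it with nearest-homolog prediction on held-out sequence clusters. If it holds up, order about 16 diverse sequences scoring above 0.8 and four lower scorers.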